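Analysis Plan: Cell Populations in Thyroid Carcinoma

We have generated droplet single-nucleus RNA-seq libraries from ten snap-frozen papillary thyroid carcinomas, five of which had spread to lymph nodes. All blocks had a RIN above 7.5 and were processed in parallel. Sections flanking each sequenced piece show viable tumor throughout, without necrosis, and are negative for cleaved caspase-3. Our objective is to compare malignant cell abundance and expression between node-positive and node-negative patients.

**Rationale.** When a tumor has been dying in the patient, as anaplastic carcinomas often have, mitochondria-rich nuclear profiles may hold much of its malignant population. Such material calls for a ceiling near 50% and validation in tissue. Our flanking sections show neither necrosis nor apoptosis, so that reason is absent. High fractions here most likely reflect cytoplasmic carryover or handling damage, and we will use the conventional 5% cutoff.

**Procedure.**

1. We will correct ambient RNA and remove doublets separately in each library.
2. We will initially require 500 UMIs and 300 detected genes per nucleus, revising these floors after viewing each library's distributions.
3. We will compute 100 × mitochondrial UMIs / total UMIs and remove nuclei exceeding 5%.
4. We will report the number removed from each sample. An unusually large loss will prompt a review of that isolation and, if necessary, a fresh preparation.
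5. Retained nuclei will be normalized with SCTransform and clustered. We will inspect the unintegrated result before considering batch correction, because grouping by patient can be biological.
6. Clusters will be annotated with thyroid epithelial, immune, endothelial and fibroblast markers. Malignant identity will rest on tumor expression programs, supported by inferred copy number where informative, since papillary tumors often have few such changes. Low-complexity clusters with no identifiable lineage will be excluded.
7. We will calculate the malignant fraction for each patient and sum malignant-cell counts by patient for differential expression. The two nodal groups will be compared with patients as the replicates and with control of the false discovery rate.

**Reporting.** We will state all final thresholds and describe proportions as shares of recovered nuclei. The histology will accompany the quality metrics to document why standard filtering was appropriate.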